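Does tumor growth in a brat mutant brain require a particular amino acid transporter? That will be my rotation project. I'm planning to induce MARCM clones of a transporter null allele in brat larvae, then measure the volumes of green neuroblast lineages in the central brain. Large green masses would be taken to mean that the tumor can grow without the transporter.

A large green mass might still have the transporter gene. Central brain neuroblasts can quit expressing tub-GAL80 without losing it, and the label carries on through their divisions. Such spontaneous clones can be more frequent in brat tumors. If true mutants grow poorly, these heterozygous lineages could be the very ones that catch my eye.

So every mass needs a genotype that doesn't depend on GAL4. Transporter staining will point out doubtful ones. Where residual protein makes that ambiguous, I'll try a directly expressed marker on the GAL80 arm, distal to the FRT, and require its absence.

For the stock, my starting point is a lone GAL4 with a pair of tub-GAL80 insertions, both distal on that arm. Background has to be measured in brat animals themselves, in about 20 lobes each from shocked and unshocked siblings, matched in age, food and temperature. Frequent unshocked clones will call for a shocked group without FLP, since leaky FLP could explain some.

I'll judge the transporter's role from the volumes of genotyped clones alone.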